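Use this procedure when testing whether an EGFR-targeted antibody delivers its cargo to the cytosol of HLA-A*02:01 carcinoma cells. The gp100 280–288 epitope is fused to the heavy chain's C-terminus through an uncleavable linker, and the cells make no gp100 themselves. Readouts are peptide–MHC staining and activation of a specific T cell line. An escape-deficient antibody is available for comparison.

Presentation demonstrates cytosolic entry only if the epitope needs processing there. A fusion ending at residue 288 can load surface HLA directly and greatly overstate delivery.

1. Clone approximately residues 265–304. The upstream flank supports presentation, while the essential downstream flank blocks external loading and requires proteasomal removal.
2. Also make versions ending at 295 and 301, because the recommended lengths rest on one other epitope. Avoid tails under seven residues, which may yield no presentation.
3. Incubate for 3 hours at 4 °C and separately for 18 hours at 37 °C, using about 4 µM for staining or 0.2–1 µM for T cells. Retain the strongest cold-negative construct, since cold signal indicates surface loading.
4. Confirm the route. Expect background from the escape-deficient fusion and from EGFR-negative, HLA-matched cells, and a substantial drop after TAP knockout.
5. Inhibit the proteasome, ERAP1, and ER-to-Golgi transport individually, reading interferon-gamma because toxicity distorts lysis. Activation should nearly vanish while responses to pulsed minimal peptide persist. Partial inhibition suggests mixed routes.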